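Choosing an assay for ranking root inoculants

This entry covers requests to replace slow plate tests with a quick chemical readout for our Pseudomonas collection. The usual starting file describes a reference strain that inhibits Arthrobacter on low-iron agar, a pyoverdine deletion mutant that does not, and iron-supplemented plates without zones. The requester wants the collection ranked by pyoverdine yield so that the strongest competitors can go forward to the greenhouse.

1. Establish first whether pure pyoverdine reproduces the zone. Deletion and iron both silence a pathway that another inhibitor might need, so the ranking could reward the wrong product. Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile and evaporate. Check by HPLC for co-purifying metabolites. Dose Arthrobacter on the original agar below, at and above the reference strain's output, with iron-saturated and solvent controls.

2. Look for pigment without antagonism, which would undermine the readout. Compare glucose minimal and casamino acids cultures, plus any inactive mutants. Use one assay agar, because medium affects sensitivity.

3. Locate the activity. Extract cells and supernatant with ethyl acetate, saving the aqueous phase, which holds pyoverdine. Run reversed-phase HPLC to 100% acetonitrile and hold to recover hydrophobic compounds. Assay all fractions alongside the mutant's.

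4. Approve the ranking only if natural levels of pyoverdine account for the zone and activity purifies with it. Siderophores often are responsible, and how frequently the genetics misleads is unknown. Until this is settled, rank by measured inhibition.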